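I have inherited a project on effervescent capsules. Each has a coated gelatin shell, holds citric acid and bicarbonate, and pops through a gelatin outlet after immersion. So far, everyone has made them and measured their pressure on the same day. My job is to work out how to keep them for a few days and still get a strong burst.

Burst pressure seems to record how much strength the soaking outlet has left, so anything that slows the gas lowers it. Drying the acid is tempting, but its water helps the reaction, and I could lose roughly 60%.

I'll keep the monohydrate and dry the air, assembling and heat-sealing in foil at 15–19% relative humidity. Pouches will stay at room temperature without desiccant. If steady timing forces me to dry the acid, I'll enteric-coat the body and outlet so pressure can build in gastric fluid. The evidence is slim, so I'll compare fresh and stored traces.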